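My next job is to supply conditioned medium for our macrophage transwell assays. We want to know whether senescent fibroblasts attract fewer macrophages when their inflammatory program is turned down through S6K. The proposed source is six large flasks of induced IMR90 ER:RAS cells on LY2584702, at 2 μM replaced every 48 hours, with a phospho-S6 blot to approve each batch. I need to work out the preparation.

That approval step worries me. A batch could pass while the cells still express nearly as much IL1A and IL1B as controls, because this compound suppresses phospho-S6 in them with only a minor effect on those mRNAs. Unchanged migration would then say very little about S6K.

Before filling flasks, I'll use small wells to compare drug against vehicle and combined S6K1/2 siRNA against scrambled, all timed alike. Torin1 at 25 nM will be a second positive control, since blocking mTOR also lowers these transcripts more than the drug does. On the intended collection day I'll measure IL1A, IL1B and phospho-S6 together. I can judge the drug only if it has suppressed phospho-S6 and both positive controls have lowered the cytokines.

I can't tell from mRNA what the macrophages will do, so migration remains the real test. But that test needs donor cells whose inflammatory program is clearly reduced. Unless the pilot shows the drug delivering that, I'll make the medium from double-knockdown cells and approve batches by cytokine measurement.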